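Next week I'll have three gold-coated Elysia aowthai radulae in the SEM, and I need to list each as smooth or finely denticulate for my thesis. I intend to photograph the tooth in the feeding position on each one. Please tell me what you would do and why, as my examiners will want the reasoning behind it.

Take an overview, then compare the feeding tooth with the descending teeth. Illustrate any mixture, giving positions. If all seem smooth, check every clean, intact, visible edge in both limbs and state your coverage.

The reason is that this species can show both states within one radula. That is directly observed, although the pattern of a smooth feeding tooth with a denticulate older one rests on scant material. The cause is unknown; wear, tooth formation and imaging artefacts are only possibilities. Whichever applies, list a radula as smooth only after the full search.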